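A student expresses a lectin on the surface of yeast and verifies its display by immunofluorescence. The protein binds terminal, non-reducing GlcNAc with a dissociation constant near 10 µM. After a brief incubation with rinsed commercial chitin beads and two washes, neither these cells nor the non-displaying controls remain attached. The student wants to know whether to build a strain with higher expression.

**Which detail matters most, given that this lectin binds only terminal sugars?**

The beads consist of long chains, each with one non-reducing end that may be buried. Weak bonds hold a cell only when several form together, so extra lectin is unlikely to help if reachable ends are scarce.

**What should the student try first?**

The student should create ends by partial digestion with mixed endo- and exochitinases, reserving some beads untreated. Unvalidated starting conditions are 0.1–1 mg/mL, pH 6 and 25 °C for 15, 60 or 240 minutes. After thorough washing to remove competing sugars, both strains are tested on both kinds of bead. The best treatment is the gentlest that distinguishes the strains without breaking the beads.

**Which outcome would reveal a false negative?**

Attached/(attached + free) would rise sharply only for displaying cells on digested beads, and free GlcNAc should suppress that rise. This comparison is essential because support for the approach is limited to one lectin and one bead source, without direct measurement of ends.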